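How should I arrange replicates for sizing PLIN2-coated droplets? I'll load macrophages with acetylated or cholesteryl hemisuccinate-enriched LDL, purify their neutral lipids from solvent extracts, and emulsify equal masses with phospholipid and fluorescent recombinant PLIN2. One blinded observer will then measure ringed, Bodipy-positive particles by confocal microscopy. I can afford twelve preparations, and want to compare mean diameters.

Observer bias would be most people's concern, but your blinding covers it. Selecting objects by a single coat protein also gives me pause, since any other structure wearing it would enter the average.

That requires another structure to be present. In intact macrophages given the hemisuccinate, PLIN2 can ring lipid that seems to lie in endolysosomes, for unknown reasons. Findings differ between labs, so anyone imaging those cells should check for a lysosomal membrane.

Your particles are assembled from purified ingredients, and no organelle survives the extraction. Score the rings as planned. Make six preparations per treatment, each from an independent culture, and emulsify one of each side by side. Calculate one mean diameter per preparation and compare the six pairs.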